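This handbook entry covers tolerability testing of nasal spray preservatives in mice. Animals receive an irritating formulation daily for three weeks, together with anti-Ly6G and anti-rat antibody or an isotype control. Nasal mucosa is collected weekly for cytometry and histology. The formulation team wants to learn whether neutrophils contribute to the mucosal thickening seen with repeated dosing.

The usual first move is to compare total neutrophils between groups. However, sustained treatment can remove Siglec-F+ neutrophils more reliably than Siglec-F− ones, leaving a total that describes neither.

1. Sample the nose after intravenous anti-CD45 labelling. Siglec-F+ neutrophils lie almost wholly outside vessels, so blood cannot confirm their removal.
2. Identify live, single, label-negative CD11b+ leukocytes with intracellular Ly6G, because treatment masks surface staining.
3. Divide them by Siglec-F against a fluorescence-minus-one control. This is the essential step, since the two populations may respond differently.
4. Report both subsets' counts and percentages every week, because an early loss may not last. Express depletion as 100 × (1 − mean treated count / mean concurrent control count), with confidence intervals.
5. Pass or fail each subset individually. Persistent thickening cannot exclude surviving cells, while reduced thickening implicates the depleted cells without proving that they acted alone.
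6. Confirm the pattern in a pilot with your formulation, because support for it is limited and mixed. If controls have few Siglec-F+ neutrophils, splitting gains little.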